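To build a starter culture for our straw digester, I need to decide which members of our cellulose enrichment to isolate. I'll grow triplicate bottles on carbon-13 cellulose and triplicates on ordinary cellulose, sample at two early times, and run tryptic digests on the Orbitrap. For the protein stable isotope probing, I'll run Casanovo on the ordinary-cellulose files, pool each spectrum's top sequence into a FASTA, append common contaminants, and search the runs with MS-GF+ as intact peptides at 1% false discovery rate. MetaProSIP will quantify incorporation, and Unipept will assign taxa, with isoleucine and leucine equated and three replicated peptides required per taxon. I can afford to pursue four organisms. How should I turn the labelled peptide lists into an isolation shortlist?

The label can pass from cellulose into sugars, acetate and carbon dioxide, so a labelled organism need not be a degrader. Two early samples should help, since primary consumers ought to label sooner and more heavily, although sugar scavengers may keep pace. Heavy peptides will often escape identification, but the ordinary-cellulose runs give MetaProSIP the reference masses and retention times it needs.

My larger concern is what happens to a wrong Casanovo sequence. It enters the FASTA because it fits a spectrum, and MS-GF+ then tests it against that same spectrum. It will almost certainly beat the decoys, which had no such advantage, so the nominal 1% false discovery rate could conceal many errors. Adding contaminants doesn't break that circle. Replication won't either, because the same peptide fragments similarly in every bottle and can be misread the same way.

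A sequence with swapped residues keeps its elemental composition, so it can also show perfectly convincing incorporation. In Unipept it will then either match nothing or occasionally match the wrong organism. Equating isoleucine and leucine fixes only one ambiguity. Requiring three peptides should remove many chance assignments, but can't recover a real degrader whose peptides are misread or missing from public databases. I can't estimate the damage, but it could easily change which four organisms come top.

I'll keep the incubations and mass spectrometry, but replace the search database with proteins predicted from one shotgun metagenome of the pooled enrichment, plus contaminants. That should cost less than chasing a wrong isolate, and gives the decoys a fair contest. After rerunning MS-GF+ and MetaProSIP, I'll assign peptides to genome bins and rank those with three unique, replicated peptides by early enrichment and labelled fraction. My isolation effort will go to the best four that also encode cellulose-degrading machinery, or fewer if fewer qualify.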